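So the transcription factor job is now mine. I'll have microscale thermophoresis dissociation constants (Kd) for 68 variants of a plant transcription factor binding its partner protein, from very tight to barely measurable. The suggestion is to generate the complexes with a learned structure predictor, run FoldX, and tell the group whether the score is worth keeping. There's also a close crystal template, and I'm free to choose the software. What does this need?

If I use only the predictor and get a weak correlation, I won't know whether to blame FoldX or its input. With the antibody VRC01 on two related antigens, swapping Modeller for Rosetta about doubles FoldX's correlation. I can't assume that learned predictors or my proteins show such a gap, but if they do, I could condemn the wrong component.

I'll make Rosetta my second builder and save 16 variants for later. The other 52, spanning the range, get ten models from each builder, with the same template supplied, the same minimization and RepairPDB. I'll average scores by variant and correlate them with ΔG = RT ln Kd. If correlation is still growing at ten models, I'll make twenty. Bootstrapping the variants will give me an interval on the builders' difference.

If that is too wide, I'll request more measurements. If the builders are clearly alike, I'll keep the cheaper one and try another score should both disappoint. If one clearly leads, I'll recommend it with FoldX once the pair holds on my saved 16.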